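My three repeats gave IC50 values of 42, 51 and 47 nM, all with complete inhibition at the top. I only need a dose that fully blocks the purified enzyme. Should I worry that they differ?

No, that is very good agreement. Your values average about 47 nM and all lie within roughly 10% of that, while even twofold differences between independent runs are common.

I'd use 5 µM, about 100 times the IC50, which gives roughly 99% inhibition if the Hill slope is near 1. If solubility or compound supply is limiting, 1 µM should give about 95%, or you can take a concentration that already sits well onto the fully inhibited plateau in all three curves.

Keep the enzyme concentration, substrate concentration and preincubation time the same as in those assays, since much more substrate can weaken a competitive inhibitor. Include a matched vehicle control and a no-enzyme blank, and if the inhibited reaction reads the same as the blank, you have your full block.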